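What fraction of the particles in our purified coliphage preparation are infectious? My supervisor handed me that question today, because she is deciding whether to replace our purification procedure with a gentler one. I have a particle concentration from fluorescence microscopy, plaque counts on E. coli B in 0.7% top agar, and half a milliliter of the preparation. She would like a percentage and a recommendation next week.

Simply dividing the existing titer by the particle concentration could blame purification for plaques that the overlay suppressed. If 0.7% agar undercounts severalfold, my percentage falls by that same factor.

I need a new numerator, starting with 0.3% regular agar on a 1.5% base. I won't dress up the assay with agarose. Swapped in at that percentage, it can give plaques no more than half as wide and miss something like a third of the count.

These effects are poorly mapped across phages, so I can't just apply a correction factor. I'll run three independent trials, each splitting one dilution series among duplicate 0.2%, 0.3% and 0.5% plates, with equal overlay volumes, cells and incubation. Once log titers stop rising with softness, I'll use the softest reliable gel on that plateau that leaves plaques countable.

Then titer = plaques ÷ (mL plated × dilution), and percentage = 100 × titer ÷ particles per mL. I'll present that as a minimum, since even a plateau can miss infectious particles. My recommendation waits until then.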